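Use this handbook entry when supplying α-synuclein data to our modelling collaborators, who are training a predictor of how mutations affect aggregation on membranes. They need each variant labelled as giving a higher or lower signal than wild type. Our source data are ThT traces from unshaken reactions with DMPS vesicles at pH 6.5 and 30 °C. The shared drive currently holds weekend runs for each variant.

1. Record at least 400 h before labelling, and allow 600 h. Slow variants can look inactive or finished for 200–300 h, then reach fifty times wild type's signal, so weekend labels may be backwards.

2. Keep the wild-type plateau within the bottom 1% of the detector range, because late increases could otherwise saturate.

3. Measure circular dichroism initially, then alongside electron microscopy at 200, 400 and 600 h, because constant fluorescence can conceal structural change.

4. Export labels for several shared times and flag unfinished traces, because even 600 h cannot guarantee completion.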